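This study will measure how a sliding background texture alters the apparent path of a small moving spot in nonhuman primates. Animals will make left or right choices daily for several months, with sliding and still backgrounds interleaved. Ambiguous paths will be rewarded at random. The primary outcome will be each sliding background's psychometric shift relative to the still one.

We will plot shifts from first exposure, adjusted for stimulus settings. Would shrinkage reflect rewards moving background-specific criteria? Our best guess is yes, as happens in simulated learners.

Shrinkage will trigger a joint cumulative-normal fit, updated every trial, with each midpoint equal to a shared decision bias plus that background's perceptual bias (zero when still). Rewards will switch from "left" to "right" at the estimated perceptual bias alone.

We will compare this with random rewards on fresh, matched, counterbalanced backgrounds for about 30 sessions, and adopt it if it alone preserves the shift.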